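When an autoimmunity suppressor screen yields substitutions in a plant immune receptor's TIR domain, the natural test is to coexpress each full-length mutant with its partner in tobacco and look for lost cell death. That test can make a suppressor candidate look functional.

Arabidopsis slh1 lines carrying RPS4 A38V or L101F show much less stunting and defense gene expression at 21°C than unsuppressed slh1. Both substitutions abolish the death triggered by the isolated RPS4 TIR domain in Nicotiana tabacum. Yet in full-length RPS4, both still support death, whether the trigger is the autoactive partner RRS1-SLH1 or wild-type RRS1-R with the effector AvrRps4 or PopP2. Neither substitution appreciably changes protein accumulation in either format.

Why the formats disagree isn't established. Transient expression in tobacco may mask a defect, or the isolated domain may activate defense differently from the intact complex. Don't assume that overexpression is responsible or that lowering the dose will help.

Test TIR substitutions in both formats. For RPS4, the full-length assay alone can miss roughly a third of suppressor-derived TIR substitutions, and the fragment flags those along with the rest.

1. Build each substitution into RPS4 residues 1–250 with a GFP tag. Agroinfiltrate this fragment without partner or effector, beside the wild-type fragment.
2. Coexpress each full-length mutant with RRS1-SLH1, and separately with RRS1-R plus an effector.
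3. Immunoblot both formats at two days to exclude poor accumulation, and score death at three days.
4. Report failure in the fragment alone, with normal accumulation, as lost autoactivity of the isolated domain. It does not by itself prove that the intact receptor is impaired or that the substitution causes suppression.

The full-length assay still detects most RPS4 suppressor alleles, and it remains the assay for substitutions outside the fragment. For other TIR receptors, start with both formats wherever the wild-type fragment triggers death, although the benefit beyond RPS4 isn't established.

The fragment might also flag changes that the plant tolerates, so include a known neutral substitution if you have one, and don't classify variants on the fragment alone if that control also fails. To confirm causality, cross the suppressor line to the rrs1-1 knockout and to the rrs1-1 rps4-21 double knockout, and grow the F1 plants at 21°C. Stunted, high-PR1 progeny from the first cross and suppressed progeny from the second show that the RPS4 mutation is responsible.

When a TIR substitution from a suppressed plant still supports death in the full-length pair, test it in the fragment before dismissing it as a passenger.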